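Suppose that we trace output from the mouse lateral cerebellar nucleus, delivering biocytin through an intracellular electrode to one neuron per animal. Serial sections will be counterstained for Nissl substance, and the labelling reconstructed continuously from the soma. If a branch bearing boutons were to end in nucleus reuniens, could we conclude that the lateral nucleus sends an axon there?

Most readers would worry about misidentifying so small a thalamic nucleus, but the counterstain supplies its borders.

A subtler issue is that distant label is being assigned to a delivery site. That inference fails when label escapes and enters other cells. AAV1-Cre injected into the cerebellar nuclei, for example, can infect parabrachial neurons from a tidy-looking spot, probably by way of the superior cerebellar peduncle. Their targets, including reuniens and the amygdala, then pass for cerebellar ones.

This error requires a second labelled population whose axons can be confused with the first. Here no pool of tracer is injected into the tissue. The biocytin enters one cell, and the branch is followed without a break from that cell's body.

We can therefore accept the ordinary reading. Complete the reconstruction and report that this lateral nucleus neuron projects to reuniens.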